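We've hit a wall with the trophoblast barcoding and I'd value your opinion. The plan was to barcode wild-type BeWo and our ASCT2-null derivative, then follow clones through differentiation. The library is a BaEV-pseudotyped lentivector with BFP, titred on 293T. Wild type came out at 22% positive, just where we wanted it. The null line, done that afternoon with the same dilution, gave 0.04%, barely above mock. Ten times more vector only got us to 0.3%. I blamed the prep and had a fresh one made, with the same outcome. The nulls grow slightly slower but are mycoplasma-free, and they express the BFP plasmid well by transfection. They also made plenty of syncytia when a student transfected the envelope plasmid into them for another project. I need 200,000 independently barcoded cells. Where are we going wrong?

The knockout has almost certainly removed the receptor your vector relies on. BaEV enters through ASCT2, and although ASCT1 is listed as an alternative, the human form lets very little vector in, even when well expressed. Your 293T titre mostly reflects ASCT2, so it can overstate the titre on nulls several hundredfold or more. I'd repackage the same library with VSV-G, which enters through the LDL receptor family, and use it for both lines so they stay comparable.

The syncytia don't show that particles can get in. Human ASCT1 can support strong cell fusion with BaEV envelope while barely admitting vector, and BeWo also fuse spontaneously. Check which envelope the student used and whether there was an empty-vector control.

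To confirm, put any VSV-G fluorescent lentivector on both lines and read it at 72 hours. Similar transduction places the block at BaEV entry. If the nulls resist that too, suspect a clonal defect after entry and try an independent null clone or pool.

For the barcoding itself:

- Titre the new prep on each BeWo line, as the 293T figure won't transfer reliably.
- Aim for 10 to 20% BFP-positive, so that about 90% or more of labelled cells carry one barcode.
- Transduce about 3 million cells per line. At 15%, that gives 450,000 founders and room for sorting losses. Count founders from the cells present at transduction, since later divisions only add siblings.
- Check that the library has at least a few million reasonably even barcodes, so that few founders share one.
- Sort gently with a 100 µm nozzle, expand, and keep a baseline sample before differentiating.

If you must use the BaEV stock, transiently transfect ASCT2 into the nulls, transduce 24 to 48 hours later, and confirm it has gone before differentiation. I wouldn't scale up at 0.3%, which needs about 70 million cells, or twice that at 50% sort recovery, and may select unusual ones. RD114 won't help, because it also needs ASCT2.

Bear in mind that ASCT2 is also a syncytin-1 receptor, so the nulls may fuse less during differentiation.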